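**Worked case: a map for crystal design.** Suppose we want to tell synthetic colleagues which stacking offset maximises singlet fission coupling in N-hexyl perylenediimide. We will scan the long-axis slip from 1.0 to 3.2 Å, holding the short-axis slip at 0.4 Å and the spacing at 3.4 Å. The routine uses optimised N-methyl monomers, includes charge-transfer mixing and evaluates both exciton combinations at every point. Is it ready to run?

A strongly coupled dark state is easily overlooked, but evaluating both combinations takes care of that.

The weakness is that one shortened model must serve across changing intermolecular geometries. As two molecules slide, a peripheral group can move from empty space onto its partner. Its removal may therefore be harmless at one point and serious at another, although the isolated molecule's excitation energies hardly register it.

In this scan, the clearest risk is at long-axis slips of about 2.7–3.2 Å, though it may start earlier. There, hydrogens beyond the hexyl chain's first carbon approach the carbons carrying the neighbour's active orbitals. These contacts are the probable reason that short caps can misjudge the coupling by up to about twofold. Because the error varies in sign as well as size, the map could put its maximum in the wrong place and send our colleagues after an inferior packing.

The plan needs at least ethyl caps wherever the chain overlies the neighbouring core. First build the geometries with intact chains, taking their orientation from the crystal where possible, and retain each chain through the atoms that make contact. Then compare capped and full-hexyl couplings at one affordable level for each geometry with contacts. Lengthen the cap wherever they differ, since the evidence that ethyl suffices is thin. A comparison of methyl with hydrogen is no substitute, as neither has the relevant atoms. Run the scan with the validated model, and recommend an offset only where its advantage is clearly larger than the residual error from trimming.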